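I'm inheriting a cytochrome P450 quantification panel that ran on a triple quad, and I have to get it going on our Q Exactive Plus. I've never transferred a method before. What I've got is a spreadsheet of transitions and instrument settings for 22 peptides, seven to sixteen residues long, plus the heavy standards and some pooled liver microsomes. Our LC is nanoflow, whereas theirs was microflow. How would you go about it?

Rebuild it as PRM, keeping the peptides but dropping the old voltages, collision energies and retention times.

1. Import the transitions into Skyline, check the labels and export the 44 light and heavy precursors.
2. Run about 50 fmol of the heavies unscheduled on a 45 minute gradient to find retention times. Watch for hydrophilic peptides escaping any trap column.
3. Start at 17,500 resolution, 1.6 m/z isolation, NCE 27, AGC 2e5 and 50 ms maximum injection time.
4. Optimise each peptide's direct collision energy (CE, not NCE), stepping by 2 from the minimum of 10. Short, doubly charged, arginine-terminated peptides near m/z 400 to 460 fragment easily and often do best at just 10 to 12.
5. Schedule four-minute windows using 0.5 µg of spiked microsome digest, aiming for ten points per peak. For weak peptides, try 35,000 and 110 ms.
6. Reselect three to five clean fragments each, then check linearity, carryover and replicate CVs (under 15 to 20%).

Keep their digestion protocol, and compare results on shared microsomes if possible.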